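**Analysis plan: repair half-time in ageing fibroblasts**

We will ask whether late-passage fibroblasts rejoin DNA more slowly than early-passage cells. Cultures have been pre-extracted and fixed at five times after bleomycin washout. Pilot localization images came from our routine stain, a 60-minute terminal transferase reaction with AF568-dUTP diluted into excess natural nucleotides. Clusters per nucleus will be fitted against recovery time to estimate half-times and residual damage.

Pilot counts will be excluded from the fits. Natural nucleotides probably outrun the bulky fluorescent one, producing dye-free tails, so an unrepaired break could be scored as repaired.

Instead, all coverslips will be tailed for 12 hours at 37 °C, humidified and shielded from light, with dye-dUTP in excess: 50 µM against 10 µM total dNTPs. Because support for this recipe is limited, we will first titrate dNTPs and duration on equally damaged cultures, requiring stable background-subtracted counts and little signal without enzyme. Residual damage will be reported as relative, since absolute detection efficiency is unknown.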